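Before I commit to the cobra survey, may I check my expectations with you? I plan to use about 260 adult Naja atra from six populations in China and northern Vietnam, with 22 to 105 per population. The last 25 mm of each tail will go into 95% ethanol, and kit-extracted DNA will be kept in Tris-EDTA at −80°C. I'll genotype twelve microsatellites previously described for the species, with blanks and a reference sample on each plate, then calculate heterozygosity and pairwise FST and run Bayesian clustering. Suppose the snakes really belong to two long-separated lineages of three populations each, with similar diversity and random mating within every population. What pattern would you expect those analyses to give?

My first thought is whether scoring errors could distort the picture. Null alleles, long-allele dropout and stutter can make heterozygotes look homozygous, and blanks and a reference sample would not catch all of that. But these markers were described for this species, and ethanol-preserved tail tissue should give good DNA. Erasing or inventing a deep split would take substantial errors across many of the twelve loci, whereas I would expect trouble at one or two at most, recognisable as locus-specific heterozygote deficits.

I also wonder about unequal sampling, since clustering can favour subdividing a large sample. With at least 22 snakes per population and long separation, that is more likely to affect finer clusters than the main division.

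So I would expect similar heterozygosity across the six populations, with observed values close to expected values within each. Pairwise FST should be higher for the nine comparisons between lineages than for the six within them, although high microsatellite diversity can keep absolute values modest. Clustering should show its main split at K = 2, assigning three populations strongly to each lineage, possibly with weaker subdivision at higher K. Pooling the lineages would produce a heterozygote deficit, the Wahlund effect. I would go ahead.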